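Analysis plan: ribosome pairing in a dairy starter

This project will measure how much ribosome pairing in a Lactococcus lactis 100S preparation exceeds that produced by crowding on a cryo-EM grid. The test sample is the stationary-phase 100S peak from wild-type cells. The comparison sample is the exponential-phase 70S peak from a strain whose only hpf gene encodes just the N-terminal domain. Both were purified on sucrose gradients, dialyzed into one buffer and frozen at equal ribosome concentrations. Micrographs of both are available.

The comparison sample will serve as the dimer-free baseline.

That choice would be unsafe for a 70S fraction containing full-length long hibernation promoting factor (HPF). The protein dimerizes through its C-terminal domain, and a ribosome carrying an HPF dimer can probably recruit a vacant ribosome after leaving the gradient. Subtracting such a sample as background would discount real dimers. Our comparison strain makes only the N-terminal domain, so its HPF cannot link two ribosomes. An ordinary comparison of test and control is therefore appropriate.

1. We will select micrographs at random from each dataset, within matched ranges of ice thickness and particle density. This matching matters most, because chance contacts become more frequent as the grid gets more crowded.
2. We will define a candidate pair before scoring as two ribosomes touching through their small subunits. The scorer will not know which sample an image came from.
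3. We will hand-count candidate pairs (D) and single ribosomes (M), and calculate the paired fraction as 2D/(2D+M).
4. We will report both fractions and their difference, treating the value for the truncation strain as chance contact. Uncertainty will be estimated by resampling whole micrographs.
5. We will check automated picks in the wild-type data against the hand annotations. If picks fall off center or monomers persist through classification, we will pick the pairs manually.
6. We will classify the wild-type pairs to confirm a reproducible 30S–30S contact, allowing for several conformations. They will then be refined with a soft mask on one ribosome or subunit.
7. We will process the comparison sample as single ribosomes by routine automated picking. It will contribute no particles to the dimer reconstruction.

An excess of pairs with a consistent interface will be read as true dimerization in the wild-type preparation. The reported values will describe the grids, and will not be presented as proportions inside cells.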